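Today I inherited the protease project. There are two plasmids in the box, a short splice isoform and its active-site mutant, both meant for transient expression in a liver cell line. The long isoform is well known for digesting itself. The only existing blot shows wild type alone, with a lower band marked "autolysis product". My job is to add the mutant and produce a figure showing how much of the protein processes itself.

What supports that label? With no mutant lane, nothing here does, so I'll search for such a control with this isoform in these cells. I can't borrow the long isoform's behavior, because splicing may slow autolysis and liver cells have proteases of their own. The mutant still carries every site they could cut.

So I could get an intact mutant, or plenty of full-length protein and the same lower band in both lanes. The latter is how calpain-3's hMp84 appears to behave in melanoma cells, on slender evidence, despite the mutant being nearly harmless and the wild type harmful.

I'll run vector, wild type and mutant at identical times, saving floaters separately and lysing duplicates directly in denaturing buffer. My figure will show fragment / (fragment + full length) for both constructs. If the mutant's value falls to zero, the band depends on our enzyme. If it holds steady, I'll suspect other proteases, and anything between suggests both. I also need a substrate assay before saying which construct is active.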